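Why would albumin make a protein seem to bind its target better? I've been reading that, at blood-like concentrations, it can brighten the flow cytometry signal of cells displaying a binder while non-binders stay dark. Crowding, or less target lost to plastic, might explain it. Evidently a background ingredient can stop being background when there is enough of it.

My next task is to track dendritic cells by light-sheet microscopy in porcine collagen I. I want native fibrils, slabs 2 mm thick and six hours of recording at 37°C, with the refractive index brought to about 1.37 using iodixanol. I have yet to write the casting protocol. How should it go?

That index means roughly 22% iodixanol, so I too have a supposed spectator plentiful enough for small effects to add up. It corresponds to albumin, and collagen's self-assembly to target binding. The direction doesn't carry over, though. Iodixanol is known to inhibit: 3% can leave bovine collagen ungelled until it is dialysed out. If porcine collagen follows suit, I'll have no slab to mount, and no baseline correction could rescue that.

So the fibrils must form first. I'll keep iodixanol out of both collagen and cell suspension, set at 37°C for 30–60 minutes, then exchange into isotonic iodixanol medium two or three times, allowing an estimated four hours for equilibration. It stays in the imaging chamber too. Since neither this species nor soaking has been tested, I'll begin with cell-free untreated, soaked and premixed samples, checking that soaked slabs hold for the full six hours.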